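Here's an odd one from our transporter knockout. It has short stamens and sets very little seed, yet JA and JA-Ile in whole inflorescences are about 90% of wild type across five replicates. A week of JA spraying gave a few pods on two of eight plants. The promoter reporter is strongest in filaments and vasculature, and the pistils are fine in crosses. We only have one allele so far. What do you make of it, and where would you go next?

My best guess is that the filaments are short of jasmonate even though the inflorescence makes plenty. They contribute so little tissue that a local transport defect would barely change your totals. The weak rescue settles little, since sprayed free JA can work poorly even in Arabidopsis mutants that simply lack jasmonate. It probably enters buds inefficiently, and uptake might need this very transporter. The main alternatives are a second mutation, perhaps in jasmonate signalling, or a different substrate such as gibberellin.

Start genomic complementation and a second allele now, because everything rests on those. Meanwhile, check cosegregation in any F2 from your crosses.

The quickest informative experiment is to dip bud clusters daily for five days in 0.5 mM methyl jasmonate with 0.05% Tween 20, since the ester restores fertility more reliably than applied JA or JA-Ile and should depend less on a carrier. Include vehicle, 10 µM GA3 and, if available, aos or opr3 as a positive control, keeping the jasmonate plants apart because it is volatile. Mark stage 12 buds and score filament length, dehiscence and pollen germination.

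Good methyl jasmonate rescue favours a supply problem, while rescue by GA3 alone points towards gibberellin. If neither works although the positive control responds, test signalling by checking JAZ10 induction in treated stamens.

To show a local shortage, measure JAZ10 and MYB21 transcripts in dissected, untreated stamens, which takes far less tissue than hormone analysis. If they are low, stamen hormone measurements and a transport assay become worthwhile.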